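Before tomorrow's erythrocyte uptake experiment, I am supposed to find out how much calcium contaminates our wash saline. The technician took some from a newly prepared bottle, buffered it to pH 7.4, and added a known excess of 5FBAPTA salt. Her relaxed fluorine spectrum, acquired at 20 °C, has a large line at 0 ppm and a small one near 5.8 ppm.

Two lines arise because free chelator (F) and its calcium complex (B) exchange slowly on the NMR timescale. Inside red cells, a further calcium-carrying form, apparently attached to protein, escapes detection at 20 °C, and I would need a washed lysate at 37 °C to count it near 7.3 ppm. This saline came straight from the bottle, however, so it contains no protein to hide anything. I'll simply multiply B/(F + B) by the chelator concentration, correct for dilution, and report that as the calcium captured.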